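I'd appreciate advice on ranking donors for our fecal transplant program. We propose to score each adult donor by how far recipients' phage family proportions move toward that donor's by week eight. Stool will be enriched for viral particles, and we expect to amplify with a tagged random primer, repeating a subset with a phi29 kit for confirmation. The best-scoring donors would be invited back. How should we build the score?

Validate the proportions before scoring anyone. Your tagged-primer method (SISPA) and phi29 method (MDA) can each produce stool profiles that are roughly nine-tenths Microviridae. Donors and recipients could then look similar regardless of engraftment, and the MDA repeat wouldn't tell you whether that similarity was real. How widely this holds is uncertain, given few donors and conflicting results among labs, so try it on your specimens.

Take several donor and recipient extracts. In each, measure a resident Microviridae phage relative to a dsDNA phage, using short qPCR amplicons at multiple sites per genome. Do this before amplification and after each method, and see whether the ratio grows.

Why might SISPA give so much Microviridae without phi29? That hasn't been settled. It may favor ssDNA too. Alternatively, these phages may really be abundant, or processing may remove their larger dsDNA neighbors.

A stable ratio means you should examine enrichment and the donors themselves before ranking. Growth with MDA alone makes SISPA the better sequencing choice. If the ratio grows with either or both, build the donor score from unamplified measurements.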